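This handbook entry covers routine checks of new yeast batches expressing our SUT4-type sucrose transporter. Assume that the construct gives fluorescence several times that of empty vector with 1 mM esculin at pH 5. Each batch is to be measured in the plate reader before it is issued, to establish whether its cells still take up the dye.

Some working low-affinity transporters, notably potato StSUT4, can remain at background with 1 mM esculin and need a trial at 8 mM. Experience varies between labs, so new constructs should be checked once at both concentrations. This construct is already clearly positive at 1 mM, which leaves no false negative to correct.

1. Prepare the usual 1 mM esculin in 25 mM phosphate buffer at pH 5, since that concentration is sufficient.
2. Suspend pellets of the batch and of empty-vector cells in 200 µL each, so that background is measured under equal conditions.
3. Set up parallel wells with 20 mM sucrose or sorbitol to distinguish competition from a general effect of added solute.
4. Shake for 60 minutes at 30 °C to load the cells.
5. Spin for five minutes at 1,300 × g and wash twice with 200 µL of phosphate buffer to remove free dye.
6. Read at 367 nm excitation and 454 nm emission, dividing by OD600 to correct for cell density.
7. Issue batches with sucrose-sensitive uptake above background, and keep the assay at 1 mM.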